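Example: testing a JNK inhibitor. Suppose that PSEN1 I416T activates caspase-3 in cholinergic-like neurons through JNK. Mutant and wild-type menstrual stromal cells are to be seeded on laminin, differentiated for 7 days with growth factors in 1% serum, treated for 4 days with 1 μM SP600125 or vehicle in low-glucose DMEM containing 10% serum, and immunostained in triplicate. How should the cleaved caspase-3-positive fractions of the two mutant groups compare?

I start with what separates the two mutant groups. They share a genotype, a differentiation history and a treatment medium, so with matched DMSO the only intended difference is SP600125.

Could four days in 10% serum without differentiation factors erode their cholinergic character? It could, since stromal cells induced for a week may not be firmly committed. Both groups undergo that switch, but the effect would fail to cancel if the inhibitor itself changed cell identity, or if reversion removed the caspase signal altogether. The cells keep their PSEN1 mutation and their JNK pathway whatever happens to their markers, so I would need a nearly complete loss of the phenotype, or substantial selective overgrowth, to hide or mimic protection. Partial drift seems more likely. It would limit how confidently I call the cells cholinergic, which ChAT staining at the endpoint can settle, without reversing the comparison.

I also wonder whether the dose is sufficient. SP600125 competes with cellular ATP, and 1 μM in serum is at the low end of its useful range. That makes incomplete inhibition likely, although a partial reduction in signalling sustained for four days can still lower the number of cells that activate caspase-3. The low dose also makes off-target toxicity less likely to outweigh the benefit. Phospho-c-Jun staining would show how much inhibition was achieved.

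Given the supposed mechanism, I expect the SP600125-treated mutant cells to have a lower cleaved caspase-3-positive fraction than the vehicle-treated mutant cells. It should move towards the wild-type level without necessarily reaching it, while wild-type cells should stay low with either treatment.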